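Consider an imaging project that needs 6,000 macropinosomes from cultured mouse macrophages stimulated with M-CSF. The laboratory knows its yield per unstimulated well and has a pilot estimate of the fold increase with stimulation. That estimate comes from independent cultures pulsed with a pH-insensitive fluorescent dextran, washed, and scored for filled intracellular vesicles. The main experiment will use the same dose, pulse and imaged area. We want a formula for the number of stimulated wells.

Begin with how a vesicle arises. Let cups start at a rate r within the imaged area of one well, persist for a mean time L, and close successfully with probability p.

At steady state, the number of cups visible in a snapshot is C = r × L. During a pulse of length t, the number of vesicles produced is r × p × t. If a fraction d remain separately detectable at imaging, the vesicle count is V = r × p × t × d.

Now compare stimulated cells, marked 1, with controls, marked 0. The fold change in cups is (r1/r0) × (L1/L0). With equal pulses, the fold change in counted vesicles is k = (r1/r0) × (p1/p0) × (d1/d0).

These ratios share only the initiation term. Trouble therefore arises when a cup ratio is substituted for k, since longer-lived or abortive cups can raise one without raising the other. In intact Hydra, for example, gadolinium enriches cups without a detectable gain in filled vesicles. With only cup counts in hand, one would budget on the control vesicle yield.

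Here the pilot scored dextran-filled vesicles after washing. It measured k directly, with any changes in closure or detection already included. Cup lifetime never enters the estimate, so the usual scaling is valid.

First, take the control yield per well, V0. Second, multiply it by k to obtain the stimulated yield. Third, divide the target by that yield and round up, giving N = 6,000/(k × V0). For illustration, if V0 were 200 and k were 3, ten stimulated wells would do the work of thirty unstimulated ones.

Finally, add the ordinary margin for variation between cultures, and keep the dose, pulse and area as planned. The laboratory can proceed with the reduced number of wells.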